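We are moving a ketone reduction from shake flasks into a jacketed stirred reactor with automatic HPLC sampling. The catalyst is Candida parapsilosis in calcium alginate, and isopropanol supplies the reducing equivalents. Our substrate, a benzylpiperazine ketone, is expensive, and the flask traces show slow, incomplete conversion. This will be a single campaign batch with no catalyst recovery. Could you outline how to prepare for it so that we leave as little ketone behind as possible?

Revisit the gelling bath before tuning the reactor. The ion that sets alginate also influences catalysis, and keeping calcium by habit may cost you product. Fresh beads set with zinc can reduce slow amino ketones considerably further. Their weakness is poor durability over many cycles, which is irrelevant to your campaign.

Split one cell and alginate slurry between chilled baths of zinc chloride and calcium chloride, each at 2% w/v, forming 1.5–2 mm beads. Allow both a full 12-hour cure, followed by three washes in 50 mM Tris at pH 7.5.

Next, run small pilots at 30 °C, using 0.3 g beads per mL of 25 mM Tris at pH 7.0, 10 mM substrate and 4% v/v isopropanol. Program samples for 2, 4, 8 and 24 hours, and include free cells at the same biomass and substrate concentration.

If zinc leads and the enantiomeric excess is acceptable, charge the reactor with new zinc beads. Their performance can survive scale-up, but the evidence covers only one strain, so keep the pilot.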